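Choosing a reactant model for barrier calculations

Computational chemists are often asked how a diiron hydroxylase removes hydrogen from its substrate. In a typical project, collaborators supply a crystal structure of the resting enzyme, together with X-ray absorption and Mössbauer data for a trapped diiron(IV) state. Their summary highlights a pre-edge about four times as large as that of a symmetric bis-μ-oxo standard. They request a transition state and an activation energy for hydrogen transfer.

The barrier depends on which oxygen accepts the hydrogen, so settle the reactant's core first. The large pre-edge invites starting from an open core with a terminal oxo. However, its intensity reflects 3d–4p mixing, which short, uneven bridging bonds also promote. Distortion alone can raise a closed core's calculated area about fourfold, into the range of open cores. Choosing by area could give a well-converged barrier for the wrong reaction.

1. Optimize symmetric closed, distorted closed, and open models inside the protein. Try different terminal protonation states and hydrogen bonds for each, since both alter intensity.

2. Check every Fe–Fe separation against EXAFS. As a guide, closed models lie around 2.8–3.0 Å and open models at 3.2 Å or beyond.

3. Calculate both isomer shifts for each model, trusting them to about 0.1 mm/s. Simulate the Mössbauer spectrum with these shifts and the observed quadrupole splitting, because computed splittings are less dependable. A closed core distorted enough to be intense can have shifts approaching 1 mm/s apart, whereas open cores tend to stay within about 0.3 mm/s. One narrow doublet counts against that closed model. Two doublets leave both possibilities available.

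4. Compute pre-edges by TD-DFT. From oscillator strengths f and energies E, obtain the area kΣf and weighted energy Σ(fE)/Σf, and compare these and the band shape with experiment. Calibrate k and the energy offset on identically treated known complexes, allowing at least 10% uncertainty in area.

5. Begin the transition-state search from the model that satisfies all the observations. If several survive, report a conditional barrier for each.

Steps 2 and 3 carry the decision, and better area calculations cannot replace them. The fourfold figure comes from a single computed model and says nothing about how often such cores occur. Recompute the guide ranges for your own ligands and spin state.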